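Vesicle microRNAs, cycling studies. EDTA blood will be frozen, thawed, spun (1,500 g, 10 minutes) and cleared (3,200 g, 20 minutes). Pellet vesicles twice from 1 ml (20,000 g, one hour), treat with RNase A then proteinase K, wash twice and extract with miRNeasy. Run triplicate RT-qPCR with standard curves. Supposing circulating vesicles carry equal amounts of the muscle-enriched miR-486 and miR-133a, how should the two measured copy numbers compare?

RT-qPCR responds to every copy of a sequence that reaches the extraction, whatever its origin. Standard curves correct for differences between the assays, so equal vesicle cargo should give similar copy numbers only if nothing else in the pellet supplies either microRNA.

The main concern is that the blood is frozen before its cells are removed. Freezing and thawing without cryoprotectant ruptures most red cells and fragments platelets. Although miR-486 is enriched in muscle, it is also among the most abundant red-cell microRNAs, whereas miR-133a is scarce in blood cells. A millilitre of blood holds roughly five billion red cells, so carrying over even a tiny fraction of their miR-486 would overwhelm a vesicle signal as low as that of miR-133a.

The clean-up is unlikely to prevent this. The first two spins remove intact cells and large debris, but leave small membrane fragments and newly formed vesicles, many of which pellet at 20,000 g. RNA sealed inside them resists both enzymes and survives washing, just as genuine cargo does. The enzyme order adds a smaller leak, because Argonaute shields bound microRNA from RNase A, and proteinase K removes that protection only afterwards, while also digesting the RNase. If circulating vesicles contained no miR-486 at all, this preparation would still give a strong miR-486 signal.

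Measured miR-486 should therefore greatly exceed miR-133a, as a rough estimate by a hundredfold or more, with miR-133a remaining low and possibly near its detection limit. The excess would reflect haemolysis and say little about muscle release. The remedy is to spin and clear fresh blood promptly, freeze only the cell-free plasma, and apply proteinase K, followed by its inhibition, before RNase A. Absorbance at 414 nm and the ratio of miR-451a to miR-23a can screen for residual haemolysis. Blood already frozen whole cannot support this comparison.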